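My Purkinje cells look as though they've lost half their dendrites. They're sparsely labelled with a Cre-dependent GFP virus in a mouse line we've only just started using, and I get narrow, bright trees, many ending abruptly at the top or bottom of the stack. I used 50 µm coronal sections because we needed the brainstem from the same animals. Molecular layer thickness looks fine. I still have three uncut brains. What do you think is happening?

You are almost certainly cutting the dendrites off. Purkinje trees are flat fans, roughly 200 µm wide, lying in the parasagittal plane. Coronal sections show them edge on and slice through the fan, giving narrow trees that end at the section surfaces.

Cut one remaining cerebellum sagittally at 100 to 150 µm on a vibratome, separating the brainstem first so you can still section it coronally. The vermis is best, since hemisphere folia curve away from this plane. Mount with spacers, image at about 0.5 µm steps and measure only cells whose tips all end inside the section.

I expect you will see full fans. Only if those intact cells still look stunted would I question the line, and then I would compare them with identically labelled controls.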